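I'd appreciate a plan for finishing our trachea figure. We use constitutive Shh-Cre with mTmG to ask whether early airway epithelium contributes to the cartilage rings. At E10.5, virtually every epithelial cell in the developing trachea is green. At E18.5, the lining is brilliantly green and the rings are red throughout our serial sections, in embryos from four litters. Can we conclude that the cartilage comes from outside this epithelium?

Yes, your material supports that reading. An unlabeled compartment misleads when Cre activity is limited, as after a brief tamoxifen pulse, and the reporter switches in only a minority of progenitors. Your Cre is constitutive, and essentially the entire starting epithelium is already green. There is no appreciable unmarked pool for a more sensitive reporter to uncover, so finish the figure with mTmG.

1. Show the E10.5 sections first, giving green epithelial cells as a percentage of all epithelial cells.
2. Stain the E18.5 sections for SOX9 and E-cadherin to distinguish cartilage from lining.
3. Sample upper, middle, and lower rings. Score single confocal planes so that overlapping membranes don't create false positives.
4. Report green chondrocytes over total chondrocytes examined for each embryo. Their red fluorescence confirms that the reporter locus is active in cartilage.
5. Include a Cre-negative sibling to establish background.

You can then state that the early tracheal epithelium makes no detectable contribution to the rings through E18.5, consistent with their origin in the surrounding mesenchyme.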